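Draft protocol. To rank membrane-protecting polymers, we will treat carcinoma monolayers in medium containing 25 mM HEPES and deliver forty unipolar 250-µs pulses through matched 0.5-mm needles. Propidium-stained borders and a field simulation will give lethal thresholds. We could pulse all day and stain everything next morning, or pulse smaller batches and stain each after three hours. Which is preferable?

Comments. The first schedule leaves an injured system many hours to compensate, and compensation makes the original damage look small. Formulation chemists meet this when digestion briefly drives a drug out of the watery phase: enough can return by the final sample to conceal part of the dip.

Here the lesion can contract overnight, probably through shedding and repopulation. Its border then lies in a stronger field, so the threshold reads high, and a polymer that merely helps regrowth could rank as protective. Either schedule also risks cathode bubbles, which these long pulses can generate and which distort the field unpredictably. Experience varies between laboratories, so verify both effects as you go.

1. Take the smaller batches, staining each at the same delay within 2–4 hours.
2. Fit a 1.2-mm cathode, centred 2.2 mm from the 0.5-mm anode, and check that the strongest train makes no gas.
3. Measure from the anode's centre, at right angles to the electrode axis.
4. Before ranking, stain separate treated and untreated wells at intervals up to 24 hours, checking that your chosen delay captures the largest lesion after resealing.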